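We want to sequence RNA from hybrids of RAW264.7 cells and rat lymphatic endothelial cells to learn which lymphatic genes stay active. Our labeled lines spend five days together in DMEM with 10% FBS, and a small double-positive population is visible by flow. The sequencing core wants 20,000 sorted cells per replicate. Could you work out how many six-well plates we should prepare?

Change the medium before scaling up. In 10% FBS, fusion is so rare that doublets and engulfment could account for much of your gate, and their endothelial RNA would look like retained lymphatic expression. Removing serum should enlarge the double-positive fraction more than tenfold.

1. Put 50,000 macrophages and 125,000 endothelial cells in each well with 2.5 mL of DMEM containing 5% FBS.
2. The next morning, give three washes of DPBS lacking calcium and magnesium. Culture for five more days in low-glucose DMEM with 10 mg/mL low-endotoxin, fatty-acid-free BSA and neither serum nor growth supplements.
3. Include a 10% FBS negative control, starved monocultures to monitor death, and monocultures combined at harvest to set the gate.
4. Sort live, single, double-positive cells from a pilot plate and image some. Look for several intact nuclei and both labels filling the cytoplasm, because starvation also creates corpses for macrophages to swallow.
5. If most are true hybrids, divide 20,000 by the number recovered per well and round up to obtain wells per replicate. Divide by six for plates.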